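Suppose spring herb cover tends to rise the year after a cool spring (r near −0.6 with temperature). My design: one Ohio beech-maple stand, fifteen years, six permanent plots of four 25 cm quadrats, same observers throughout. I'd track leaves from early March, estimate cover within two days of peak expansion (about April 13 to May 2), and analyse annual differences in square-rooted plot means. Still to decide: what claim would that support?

My first thought is that survey dates spanning almost three weeks could catch different growth stages. But I'm tracking the leaves and sampling within two days of their peak, so the moving date holds the stage steady. Cover changes slowly near that peak, and the remaining error would have to be sizeable and follow temperature to produce this correlation. That seems unlikely.

I also wonder about differencing. If a cool spring suppressed that year's cover, simple recovery would look like a gain the next year. With independent years, though, same-year temperature would need to explain roughly 70% of the variance in cover to give −0.6 by itself. That is a lot for perennials growing largely from preformed buds and stored reserves, measured at full expansion. I can check by regressing cover on both springs' temperatures.

I'd claim that, in these plots over fifteen years, cooler springs tended to be followed by increases in peak herb cover, with temperature accounting for about a third of the variance in annual change on the square-root scale. With fourteen differences, the strength is imprecise. A longer season for storing carbon is a plausible explanation, but my result is a local association and doesn't establish that mechanism.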